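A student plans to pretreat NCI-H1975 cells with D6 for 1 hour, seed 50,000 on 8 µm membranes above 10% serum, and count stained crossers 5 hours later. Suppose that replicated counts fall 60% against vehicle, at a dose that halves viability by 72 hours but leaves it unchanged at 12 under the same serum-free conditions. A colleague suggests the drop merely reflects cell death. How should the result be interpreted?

The count responds to cells that settle on the membrane, pass through its pores and remain attached underneath through staining. Dead cells would fail to do that, so your colleague's suggestion is reasonable, but it has to fit the timing. Exposure totals six hours, including pretreatment. If D6 had no effect on movement and simply killed cells, roughly 60% would need to be dead or incapacitated within that window, and you would expect a clear loss of viability by 12 hours. You see none at twice the exposure, under the same serum-free conditions.

Cells already committed to dying can still register as viable, so a small contribution is possible. However, a majority would have to be disabled within a few hours while still appearing fully viable at 12, which is unlikely for a dose that only halves viability after three days. That late loss may also partly reflect slower proliferation. Division cannot explain the migration result either, because with a doubling time of roughly a day or more, even complete arrest would lower a five-hour count by only about 15% at most.

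The other route to the same signal is weaker attachment, since freshly seeded cells must adhere before they cross. If that were the whole explanation, you would see far fewer cells attached to the upper surface before swabbing, whereas impaired movement would leave plenty there. This bears on how D6 reduces crossing, and is worth examining if the student wants to name a mechanism, but it does not rescue the cell death explanation.

I would interpret the result as D6 reducing serum-directed transwell migration of NCI-H1975 cells by about 60%, at an exposure that causes no detectable loss of viability. Report the matched 12-hour viability alongside it, and treat the 72-hour result as a later effect on growth or survival.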